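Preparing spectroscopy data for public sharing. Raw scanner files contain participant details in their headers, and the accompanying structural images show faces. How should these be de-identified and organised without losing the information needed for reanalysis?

I'd convert the spectra to NIfTI-MRS, strip the identifying metadata, deface the structural images and organise everything in BIDS. Keep the vendor originals in restricted storage, since identifiers can hide in private fields and embedded protocols. First confirm that your consent and ethics approval cover public release, as de-identified brain images may still count as personal data.

Convert with spec2nii, keeping individual transients, editing conditions, water references and, where available, separate coil channels. Conversion alone doesn't anonymise, so run spec2nii anon and inspect the result with spec2nii dump. Check headers, JSON sidecars and filenames for names, birth dates, scan dates, hospital numbers, device serial numbers and original file paths. Assign random participant codes, store the key separately, and give ages in years or bands and visits as days from baseline.

Convert the structural images with dcm2niix and deface them with PyDeface, or use mri_reface if your downstream tools work better with a replacement face. View every result in 3D to confirm that the face is gone and the brain intact. Preserve the image coordinates, since these locate the spectroscopy voxel. Defacing can shift segmentation slightly, so also share voxel masks and tissue fractions from your original analysis. Skull stripping is the fallback if defacing fails, though it limits reanalysis.

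Give each participant anat and mrs folders, with spectra ending in _svs and water references in _mrsref. Retain the nucleus, spectrometer frequency, spectral width, echo and repetition times, sequence, voxel geometry and editing parameters. Add a README, licence, MRSinMRS checklist, basis sets and versioned code, with processed results under derivatives.

Before uploading, run the BIDS validator, search all files for a few known surnames and birth dates, and reanalyse one participant using only the release copy. Check PDF reports and screenshots too, because they can show names and faces. OpenNeuro suits unrestricted release under CC0, while a controlled-access repository is better for rare conditions or narrower consent.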